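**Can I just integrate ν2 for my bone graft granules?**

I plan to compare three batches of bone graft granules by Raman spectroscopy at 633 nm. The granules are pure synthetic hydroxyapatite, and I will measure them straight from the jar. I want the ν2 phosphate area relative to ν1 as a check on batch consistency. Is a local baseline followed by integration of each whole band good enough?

Yes, direct integration is right for these granules.

The time to be careful with ν2 is when you are quantifying mineral in whole bone. There, the organic matrix adds a shoulder around 393 cm⁻¹, stretching from about 380 to 410 cm⁻¹. A full-band integral counts it as mineral, and a baseline anchored on it can take phosphate away.

Your material is destined for bone, but it is pure synthetic hydroxyapatite. It has no matrix, so it has no such shoulder. An extra organic peak in a fit would have nothing to describe, and a trimmed window would only throw away phosphate signal that you want.

Set baseline points in the flat regions on either side of ν2 and integrate everything between them. Do the same for ν1 near 960 cm⁻¹, then divide. Measure several granules from each jar so that you can judge batch differences against the scatter within a batch. Keep the acquisition settings and integration limits fixed, and go ahead as you planned.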